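A hasty reader, seeing spots in cells given the splicing inhibitor madrasin, would say that blocking splicing promotes stress granules. The spots only resemble these RNA–protein clumps. Splicing inhibition actually suppresses true granules, but unstressed cells have almost none to lose.

Similarly, drugs against the nerve peptide substance P seem useless when isolated mouse colon is briefly inflated, probably because little peptide is released. During long, strong inflation they reduce nerve firing. In each case, the easy test leaves the process of interest idle.

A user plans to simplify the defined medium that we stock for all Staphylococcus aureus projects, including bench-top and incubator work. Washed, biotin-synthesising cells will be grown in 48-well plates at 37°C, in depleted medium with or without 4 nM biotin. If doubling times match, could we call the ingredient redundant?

That would stretch one undemanding test over many uses, although a factor that is spare under light load may be limiting under a heavier one. The 37°C culture is the counterpart of the unstressed cell or briefly inflated colon. Dropping biotin on that evidence might slow other users' cultures.

A match would show only that no benefit was detectable at 37°C. At 30°C, supplied biotin can raise this organism's growth rate by about half, possibly because membrane adjustment increases demand. Findings vary between laboratories, so before changing the recipe, repeat both treatments at 30°C for about 40 hours, and at the other temperatures users need. Include a synthesis mutant, which should grow only with biotin.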